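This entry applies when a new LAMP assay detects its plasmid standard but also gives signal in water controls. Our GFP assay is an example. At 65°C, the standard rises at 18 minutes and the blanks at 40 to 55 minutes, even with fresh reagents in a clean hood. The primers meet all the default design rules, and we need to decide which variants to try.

1. Keep F2, B2, outer and loop primers unchanged, so that differences are interpretable.
2. Shorten F1c and B1c together from their 5′ ends, because stems well below the customary 20-22 nt often reduce background or reaction time.
3. Make four versions, near 17, 15-16, 14 and 12 nt (stem Tm roughly 57, 52, 47 and 40°C), because small trims can miss the benefit.
4. Run all four for 90 minutes with replicate standards and blanks, because performance changes irregularly with length.
5. Rank by cleanliness, then speed, because the quickest pair may still give false positives.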